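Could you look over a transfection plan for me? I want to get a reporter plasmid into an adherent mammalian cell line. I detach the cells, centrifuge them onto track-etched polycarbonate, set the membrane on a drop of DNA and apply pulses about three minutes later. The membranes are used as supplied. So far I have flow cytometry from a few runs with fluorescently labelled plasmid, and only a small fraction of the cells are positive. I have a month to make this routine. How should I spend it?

Plasmid enters efficiently only where a cell lies tightly over a pore, and centrifugation does not guarantee that contact. With just three minutes available, the surface probably has to promote very rapid adhesion. Bare or polyvinylpyrrolidone (PVP)-coated polycarbonate can deliver almost nothing even with good pulses, so change the surface before spending your month on voltage.

1. Obtain membranes with 200 nm nominal pores and about 0.6% porosity. Pores per cell equal porosity fraction × (cell diameter / pore diameter)², or about 15 for a 10 µm cell. Wider pores risk more death, while sparser ones reach fewer cells.
2. Have about 12 nm of alumina applied by atomic layer deposition at 90 °C, leaving pores near 176 nm. This is the change most likely to raise delivery dramatically. Do not count on fibronectin as a substitute.
3. Centrifuge about 2,700 cells/mm² at 200g for one minute, then set the membrane on labelled plasmid at 0.2 mg/ml in water.
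4. With electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
5. Run your present membrane beside alumina, keeping your three-minute delay. Include untreated cells and cells pulsed without DNA.
6. Read the label immediately. If it is weak, look for clumping on a spare membrane over several hours before increasing the voltage.
7. Reseed a known number of cells, and record expression and absolute counts at 48 hours. Viability stains overlook cells that have washed away. If losses occur only with DNA, try less, accepting that more cells may remain untransfected.

Should you need still more uptake, try alumina nanostraws with an alumina-coated floor.

This advice rests on INS-1 beta cells. Sealing is an inferred explanation and the fibronectin evidence is slim, so let step 5 establish what your own line achieves.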